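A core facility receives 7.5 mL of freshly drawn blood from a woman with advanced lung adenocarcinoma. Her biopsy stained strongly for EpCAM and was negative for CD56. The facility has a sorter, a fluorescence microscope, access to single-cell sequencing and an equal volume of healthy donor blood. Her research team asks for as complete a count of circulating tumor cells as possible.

Separate white cells with a lineage cocktail, and use CD45 only to subdivide the EpCAM-positive cells.

**1. How is this done, and why not simply exclude CD45?**

Pool CD3, CD14, CD16, CD19, CD20 and CD56 in one channel, with CD45 in another. Among live, nucleated singlets, keep lineage-negative, EpCAM-positive cells whatever their CD45 signal. Some tumor cells display CD45, possibly delivered by leukocyte vesicles, so excluding it can remove a substantial and unpredictable share.

**2. What should happen to events positive for both lineage and EpCAM?**

They should be collected separately. Some are leukocytes or doublets, but others may be tumor cells carrying CD3, CD14 or CD16. Genomic evidence for such cells is thin and comes from breast cancer. Image them before deciding, and ideally look for copy-number alterations absent from her leukocytes.

**3. What goes in the report?**

Add both lineage-negative subsets to the verified lineage-positive cells and divide by 7.5 mL. List each subset with its donor background. State that clusters and EpCAM-negative cells are missed, and that conventional prognostic cutoffs do not cover this total.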